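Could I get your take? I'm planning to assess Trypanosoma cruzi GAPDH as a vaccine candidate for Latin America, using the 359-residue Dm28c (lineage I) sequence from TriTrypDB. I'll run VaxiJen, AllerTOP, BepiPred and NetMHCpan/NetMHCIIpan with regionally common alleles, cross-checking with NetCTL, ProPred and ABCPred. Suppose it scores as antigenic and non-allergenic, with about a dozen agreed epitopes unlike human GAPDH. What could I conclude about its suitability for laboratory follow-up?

Your predictions rest on one isolate, so I first considered whether Dm28c can stand for such a diverse parasite. That would be a serious issue for variable surface families such as mucins or trans-sialidases, but GAPDH is a tightly constrained housekeeping enzyme. I would expect roughly a few percent divergence at most between lineages. At 1–2%, about 80–90% of nine-residue peptides would remain identical, whereas losing most of your dozen epitopes would take several times that variation. A quick alignment with lineages II, V and VI will identify any exceptions.

The other question is whether this protein has the properties the tools assume. MHC binding depends on the peptide and the human allele, so those predictions transfer well to a trypanosome. B-cell predictions, however, are useful for protection only if antibodies can reach the protein. Your 359-residue sequence corresponds to the glycosomal enzyme, which is mainly internal, so I would give those hits less weight. Internal proteins can still supply T-cell epitopes, although their presentation by infected cells needs testing. This affects which experiments come first without disqualifying the candidate.

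You could conclude that GAPDH is a reasonable candidate for laboratory follow-up, with predicted epitopes likely to be shared across lineages. The scores would not yet demonstrate immunogenicity, safety or protection. I would prioritise the conserved T-cell peptides, screen them against the whole human proteome, and test HLA binding and recognition by T cells from infected donors, followed by recognition of infected cells.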